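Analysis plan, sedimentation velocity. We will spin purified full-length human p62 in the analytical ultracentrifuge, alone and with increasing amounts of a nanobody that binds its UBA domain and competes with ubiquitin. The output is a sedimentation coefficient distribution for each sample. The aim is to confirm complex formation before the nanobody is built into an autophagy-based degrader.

The usual analysis looks for faster sedimentation from added mass, but this assumes that p62 stays assembled. A UBA nanobody can disrupt the oligomers despite an intact PB1 domain, so the complex may sediment much more slowly. We will therefore run oligomerization-defective p62 K7A/D69A alongside, titrate to saturation, fit the whole distribution, and check for full-length protein on gels. Evidence for disruption comes from one nanobody, so ours needs testing. A shift toward the mutant will count as disassembly, pending electron microscopy, and warn that the degrader may clear only densely clustered cargo.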